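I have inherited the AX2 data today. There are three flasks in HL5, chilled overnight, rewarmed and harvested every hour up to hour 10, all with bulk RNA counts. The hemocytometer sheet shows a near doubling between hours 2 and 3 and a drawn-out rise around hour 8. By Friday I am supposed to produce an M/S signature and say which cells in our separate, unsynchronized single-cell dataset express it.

My normal move would be to compare hours 2–4 with hours 6–8, but that could give me the signature backward. Ribosomal and other G2 growth genes are already peaking at hour 3. Normal M/S markers mostly miss that first division and peak at hours 5–7, before the counts climb again. Cold shock probably distorts the first cycle, though that explanation is untested.

So I need hours 5–7 over hour 3, with hours 0–2 set aside. I mustn't be won over by mitotic gene names at hour 1.

Do those windows fit our flasks? I'll scale each detected gene to its total across time, keep those peaking more than 1.5 median absolute deviations above their median, and sort them by peak hour. Hypergeometric overlaps with markers of the single-cell cytokinesis and translation clusters, against the shared genes, will settle it. Then I'll keep genes peaking in the M/S window and significantly above the reference.

On Friday I should explain that high scorers probably include late G2, and that independent confirmation needs something like a PCNA reporter.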